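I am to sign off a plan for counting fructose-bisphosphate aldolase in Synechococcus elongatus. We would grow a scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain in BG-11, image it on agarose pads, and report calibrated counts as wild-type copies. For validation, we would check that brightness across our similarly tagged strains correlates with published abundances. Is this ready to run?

I notice that everything we would measure carries the same alteration, while our claim concerns cells without it. If an alteration shifts all quantities by a similar proportion, their correlation with the truth survives. Our validation could therefore pass with every count wrong.

Here the alteration is the tag, and I shouldn't treat its effect as equally likely in either direction. In this organism it tends to halve protein levels, perhaps by promoting degradation, so we would probably understate aldolase.

I'll amend the plan first. We will divide by a provisional tagged-to-wild-type ratio of 0.5, so that 10,000 counted becomes 20,000 reported. Because that default has slender support, the final figure will use a ratio measured by mass spectrometry of shared peptides, from four matched cultures per strain, normalized to the bulk proteome. I'll then compare it with absolute measurements from untagged cells as a ratio.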